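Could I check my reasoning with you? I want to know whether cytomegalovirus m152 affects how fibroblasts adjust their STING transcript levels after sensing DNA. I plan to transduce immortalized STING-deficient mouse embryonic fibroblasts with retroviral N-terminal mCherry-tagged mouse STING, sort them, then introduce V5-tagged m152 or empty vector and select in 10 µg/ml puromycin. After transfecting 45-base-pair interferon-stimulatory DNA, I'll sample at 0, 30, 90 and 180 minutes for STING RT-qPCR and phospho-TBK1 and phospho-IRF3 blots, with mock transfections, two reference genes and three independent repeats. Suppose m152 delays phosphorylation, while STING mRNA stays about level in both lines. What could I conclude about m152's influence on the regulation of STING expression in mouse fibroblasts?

The obvious reading is that m152 slows STING signalling while leaving STING expression alone. The phosphorylation delay would show that m152 is active, and your mocks and reference genes should make the level mRNA a believable measurement.

But where does that mRNA come from? These cells are STING-deficient, and you've supplied a cDNA driven by the vector's promoter. It lacks the native promoter, enhancers and chromatin setting, and presumably the untranslated regions too. Those are the main routes by which DNA sensing or interferon feedback would adjust the transcript. You'd expect level mRNA whether or not m152 interferes with that regulation. If the deficiency is a point mutation, some endogenous transcript may remain, but ordinary primers would pool it with the probably more abundant transgene. Three hours is also short for a response that requires interferon to be made and secreted first.

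To ask your question, I'd put m152 or empty vector into wild-type fibroblasts, measure endogenous Sting1 mRNA and pre-mRNA, and extend sampling to about 24 hours. Include interferon-β treatment and an interferon-stimulated gene to check that the feedback pathway responds.

As it stands, only the signalling half of the reading holds: m152 delays TBK1 and IRF3 phosphorylation without lowering the transgene's mRNA. Its influence on normal regulation of STING expression remains untested.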